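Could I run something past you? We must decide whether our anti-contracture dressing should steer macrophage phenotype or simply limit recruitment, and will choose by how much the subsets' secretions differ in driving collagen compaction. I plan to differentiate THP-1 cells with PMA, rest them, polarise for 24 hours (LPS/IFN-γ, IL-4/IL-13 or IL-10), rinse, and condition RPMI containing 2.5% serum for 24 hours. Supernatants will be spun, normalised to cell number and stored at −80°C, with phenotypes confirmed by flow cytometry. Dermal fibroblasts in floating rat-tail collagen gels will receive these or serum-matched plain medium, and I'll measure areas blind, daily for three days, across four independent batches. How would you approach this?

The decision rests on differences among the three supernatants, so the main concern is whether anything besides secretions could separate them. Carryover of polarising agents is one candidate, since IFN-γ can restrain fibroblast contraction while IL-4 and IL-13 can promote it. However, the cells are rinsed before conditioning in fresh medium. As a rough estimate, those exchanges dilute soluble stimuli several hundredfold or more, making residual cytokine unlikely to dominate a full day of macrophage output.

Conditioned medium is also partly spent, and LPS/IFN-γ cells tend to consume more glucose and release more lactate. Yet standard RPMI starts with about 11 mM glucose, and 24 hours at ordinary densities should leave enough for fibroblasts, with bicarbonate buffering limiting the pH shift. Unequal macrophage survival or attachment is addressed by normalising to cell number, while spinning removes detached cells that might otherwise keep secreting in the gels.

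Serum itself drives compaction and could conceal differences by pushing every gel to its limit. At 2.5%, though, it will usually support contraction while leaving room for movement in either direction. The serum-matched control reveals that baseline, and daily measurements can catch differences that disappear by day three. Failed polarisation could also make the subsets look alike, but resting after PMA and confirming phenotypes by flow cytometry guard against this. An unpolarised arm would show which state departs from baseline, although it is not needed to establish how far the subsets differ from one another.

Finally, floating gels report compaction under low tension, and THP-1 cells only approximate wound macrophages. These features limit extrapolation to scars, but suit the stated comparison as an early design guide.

That leaves the question of what else the rinse removes. The gels will see only what is secreted between 24 and 48 hours, after stimulation has ended. Yet LPS-driven cytokines such as TNF-α and IL-1β are released mainly in the first hours, so much of the distinctive M1 output is likely to go out with the polarising medium. The cells could keep their markers while their later secretions become much like those of the other subsets. Similar compaction would then appear to favour limiting recruitment, although the signals most likely to differ were never tested. That risk bears directly on the decision, even if its size in these cultures is unknown.

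The plan should therefore include the first day's medium, made at the same 2.5% serum and run alongside the later collection in all four batches. Because it still contains agents that affect fibroblasts, each subset also needs a control of its agents alone, incubated for 24 hours without macrophages. If the early media separate the subsets beyond what those controls explain, steering phenotype remains a sound option even when the late media look identical.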